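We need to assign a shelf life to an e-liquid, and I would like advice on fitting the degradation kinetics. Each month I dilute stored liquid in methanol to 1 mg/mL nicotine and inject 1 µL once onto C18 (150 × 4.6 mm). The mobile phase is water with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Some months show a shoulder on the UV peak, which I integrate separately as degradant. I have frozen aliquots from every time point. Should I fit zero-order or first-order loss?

A base retained by dilute hexafluorophosphate can change peak shape between runs after just 1 µL of methanolic sample. Your shoulders may therefore be nicotine, and subtracting them would corrupt either fit.

First inject one vial about six times. Shoulders that come and go implicate the chromatography. Compare their UV spectra with nicotine's, too. Then move to 20 mM salt, dilute with mobile phase, and confirm that replicates now coincide, since the safe salt threshold is uncertain. Reassay the frozen aliquots against fresh standards, and only then compare concentration and log concentration against time.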